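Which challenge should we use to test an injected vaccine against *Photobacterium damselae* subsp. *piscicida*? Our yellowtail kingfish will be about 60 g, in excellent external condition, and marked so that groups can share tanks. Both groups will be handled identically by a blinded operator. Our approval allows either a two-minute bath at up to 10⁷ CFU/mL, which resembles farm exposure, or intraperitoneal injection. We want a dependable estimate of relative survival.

People will warn that handling stress could bias the comparison, but identical, blinded treatment answers that.

Look at what each route has to cross. An agent held up at an outer layer makes the material behind it seem unreactive. In protein purification, a wall-digesting enzyme can work poorly on whole bacteria and better after detergent opens them, probably because it can then reach the wall. Your bacteria probably meet a similar obstruction in skin and mucus, leaving too few control deaths to show a vaccine's benefit.

Of your two options, choose injection, which gives dose-dependent mortality. Brief baths give low, unreliable mortality in intact kingfish even at your top concentration. If you need immersion, seek approval for a 1–2 mm tail cut under anesthesia just beforehand, which also gives a dose response. Either way, pilot for 60–80% control mortality and mix the groups equally in each tank, since uninjured fish are rarely infected by tankmates.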